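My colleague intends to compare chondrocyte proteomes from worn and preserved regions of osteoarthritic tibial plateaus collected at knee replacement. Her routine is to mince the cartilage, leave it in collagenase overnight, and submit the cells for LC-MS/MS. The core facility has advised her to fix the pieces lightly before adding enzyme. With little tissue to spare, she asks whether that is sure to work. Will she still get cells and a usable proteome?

Yes. Lightly fixed cartilage of this kind releases its chondrocytes, and they yield about 7,000 quantifiable proteins.

Her routine does need the change. Cells that spend the night alive in collagenase alter their expression. Hundreds of proteins end up different from those in cells fixed at the outset, most of them higher, and HMOX1 is higher by around a hundredfold. Her profiles of both regions would carry that reaction along with the disease.

For each 1.5 g of fragments, she should use 0.1% paraformaldehyde for 2 hours at 4°C, followed by a PBS wash. She can then digest with 0.1% pronase for 1 hour and 0.1% type I collagenase overnight with agitation, both at 37°C in high-glucose DMEM with 10% fetal bovine serum. The washed cells go into 5% SDS buffer.

What nobody can promise is an exact copy of the native proteome, because the possibility that fixed cells lose protein in the digest has not been tested. My recommendation is to fix both regions first and verify the main regional differences in undigested pieces.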